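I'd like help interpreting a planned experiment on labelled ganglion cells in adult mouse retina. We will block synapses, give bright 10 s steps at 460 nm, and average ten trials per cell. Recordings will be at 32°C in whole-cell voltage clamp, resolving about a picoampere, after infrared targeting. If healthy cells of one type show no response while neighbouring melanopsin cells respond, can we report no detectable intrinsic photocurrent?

You would be arguing from silence, which misleads when the readout needs some further event that real activity may not produce. On extracellular arrays, that event is a spike. The same drugs and steps can miss about two thirds of putative melanopsin cells there, probably because small currents stay below threshold. The evidence varies by lab, and array users should check with a drug-free, cone-matched comparison.

In voltage clamp, however, nothing has to spike. You measure the current itself, so one too small to fire the cell still appears in your trace.

Yes, then, you can draw that conclusion. Run the blockade as planned, compare the averaged current during and after the step with baseline, and report no intrinsic photocurrent at your stated resolution.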